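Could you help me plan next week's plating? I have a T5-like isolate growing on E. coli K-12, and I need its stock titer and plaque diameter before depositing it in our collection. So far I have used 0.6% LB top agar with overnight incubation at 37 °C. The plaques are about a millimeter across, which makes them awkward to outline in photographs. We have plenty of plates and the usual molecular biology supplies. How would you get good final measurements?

The usual first move is to borrow agarose from the electrophoresis bench and pour it dilute. I would keep your ordinary agar and cut it to 0.3%. At matching low percentages, agarose can cost you half the diameter or more, along with some of the count. Your present 0.6% overlay may also be understating the titer severalfold.

Phages differ and this advice rests on limited evidence, so spend the week checking it. Run three independent trials, each with one dilution series plated in duplicate in 0.2%, 0.3% and 0.5% agar over 1.5% bases. Use 10 mL overlays with matching host density and incubation. Give them 30 minutes on a level bench near 20 °C, longer for the softest, and incubate lid-up if they might slide.

Photograph beside a ruler, and divide each count by milliliters plated times dilution, taking that product as the denominator. Above all, look for where log titers level off as the agar decreases. In that range, take the softest overlay that sets reliably with separate plaques, and record its recipe with your deposit.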